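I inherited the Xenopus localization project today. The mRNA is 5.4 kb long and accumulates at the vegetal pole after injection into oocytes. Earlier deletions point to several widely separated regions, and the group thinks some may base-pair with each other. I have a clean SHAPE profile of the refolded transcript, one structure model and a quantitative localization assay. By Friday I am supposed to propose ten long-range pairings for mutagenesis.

I should fold this RNA both with and without SHAPE, and spend tests on candidates from each. The profile reflects the main conformation in a tube with no oocyte proteins. A pairing used during transport could be open or otherwise occupied there.

The energy term shows how I would lose it. With m = 2.6 and b = −0.8 kcal/mol, m × ln(reactivity + 1) + b becomes a penalty above roughly 0.36. Deeper sampling keeps that penalty, and nudging the parameters barely changes it.

I'll run both folds on the complete sequence, with unlimited pairing distance and suboptimal sampling, forcing only what has been independently verified. Then I'll pool the distant helices, expecting plenty of disagreement. Four slots go to shared helices, three to SHAPE-only helices and three to thermodynamics-only helices, a sensible though untested allocation. I'll rank by pairing probability inside each group, because an average would sink anything found just once.

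I'll be tempted to discard thermodynamics-only candidates with reactive strands or neat local hairpins. I must keep them, or I will undo the point of the second fold. Another probing run on this preparation wouldn't exclude them either.

For reserves, I'll note complementary segments that the SHAPE model leaves near each other, counting the base pairs crossed to get between them. That is only an unvalidated hint.

Each pairing needs two single-strand mutants and the compensatory double. If the singles localized at 0.5 and 0.4 of wild type, independent defects would predict 0.2. I'd want the double clearly above that and above 0.5, though it needn't recover fully. Weak effects get retested with competitor RNA.

My proposal should admit that this strategy has little evidence behind it and no known false-positive rate, so I'll tally rescues by group. Both folds could also miss a real contact, particularly a pseudoknot.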